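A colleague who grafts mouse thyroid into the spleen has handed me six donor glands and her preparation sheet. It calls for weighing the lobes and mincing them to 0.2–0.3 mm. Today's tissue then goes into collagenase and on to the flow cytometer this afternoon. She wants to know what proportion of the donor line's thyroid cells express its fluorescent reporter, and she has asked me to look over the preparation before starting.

Every cut through thyroid injures follicles and capillaries near the surface, and smaller pieces have proportionally more surface. That is the likely reason why 0.2 mm fragments tend to disappear after injection into the spleen. Blood flow returns there in about two days, so fine mincing buys little, and I would choose roughly 0.7 mm pieces and a 20G needle. Experience with that choice varies between labs, so I would verify it in a pilot before grafting.

These glands, however, are going into collagenase and will be read today. Nothing has to engraft, and the digestion is meant to take the follicles apart anyway. Keeping their architecture offers me no advantage, while small pieces let the enzyme reach the tissue evenly.

I will therefore mince to 0.2–0.3 mm as written, digest, filter, and add a viability dye. Then I will gate on live single cells, set the threshold with a nonfluorescent control, and report the positive fraction. Her sheet needs no change.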